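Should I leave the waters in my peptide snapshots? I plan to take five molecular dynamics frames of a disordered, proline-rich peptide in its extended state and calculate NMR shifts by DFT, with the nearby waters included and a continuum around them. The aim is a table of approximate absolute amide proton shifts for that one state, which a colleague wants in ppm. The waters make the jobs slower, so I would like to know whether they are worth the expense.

Yes, they are worth it. Amide protons are deshielded when they form hydrogen bonds to water. A continuum has no individual molecules to accept those bonds, and on its own it gives amide proton shifts that are too low.

Waters become a problem when you try to distinguish conformations using only a handful of frames for each. For very compact versus very extended forms of a disordered, proline-rich peptide, they remove most of the separation, meaning the gap between state means relative to the scatter. Labs differ in what they find on this, so anyone making that comparison should try several residues with and without waters.

Your table, though, describes a single state in absolute terms. There is no gap between states to lose, and the quantity you want is the one that waters improve.

Retain whole water molecules within about 4 Å of the peptide, surround the cluster with the continuum, and calculate the shieldings. Subtract each from the shielding of a reference calculated at the same level of theory. Then report each proton's mean and spread over the five frames, with the waters left in.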